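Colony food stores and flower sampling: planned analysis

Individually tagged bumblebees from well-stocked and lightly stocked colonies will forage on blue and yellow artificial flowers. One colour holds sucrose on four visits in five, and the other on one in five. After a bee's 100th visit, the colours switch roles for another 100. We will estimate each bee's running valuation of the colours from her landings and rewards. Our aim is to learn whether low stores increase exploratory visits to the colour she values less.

A landing on the less valued colour can arise because a bee is sampling or because she is repeating a practised choice. After the switch, both usually take her to her original colour. Her valuation may change dozens of visits before her habit does, so even late landings can make a persistent bee look exploratory.

We will therefore compare treatments chiefly on lower-valued landings during stable performance before the switch. Later landings will be scored separately for the originally preferred colour and the other colour, each out of the visits on which it had the lower pre-choice value. An excess only for the original colour will suggest habit or slow relearning.

Complete records will be fitted with P(original) = logistic(βΔQ + κΔH), with bees nested in colonies. ΔQ and ΔH are the original colour's advantages in value and choice trace. Traces start at zero and move a fitted fraction towards 1 for the visited colour and 0 for the other. Smaller β means more randomness, and larger κ means more habit.

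This separation is unproven. Unless it distinguishes simulated changes in β from changes in κ on our schedule, we will leave both explanations open.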